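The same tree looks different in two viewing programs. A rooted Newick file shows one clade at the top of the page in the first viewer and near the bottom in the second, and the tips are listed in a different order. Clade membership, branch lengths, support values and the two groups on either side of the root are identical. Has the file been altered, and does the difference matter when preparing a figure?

Nothing you describe suggests that the file has been altered. Both viewers are showing the same tree. The branches at any internal node can be rotated without changing the relationships, much as a hanging mobile can turn without coming apart. One program probably follows the order in the Newick file while the other sorts clades by size, which is called ladderizing, or they simply draw from opposite ends of the page. Matching clades, branch lengths, support values and root placement are all the confirmation you need.

For a figure, the difference matters only for readability. Choose whichever viewer gives you the better output, ladderize the tree, and rotate individual nodes if that puts the groups you discuss in a convenient order. The outgroup conventionally sits at the top or bottom. If several panels show the same taxa, keep their order as similar as possible, since readers can mistake a rotation for a disagreement. In the text, describe relationships by shared ancestors, because neighbouring tips are not necessarily closest relatives.

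Include a scale bar, and state in the legend how the tree was rooted and what the support values represent. Export as SVG or PDF so the labels stay sharp. If you add a heatmap or other annotations, match them by tip name so they stay correct when the order changes.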